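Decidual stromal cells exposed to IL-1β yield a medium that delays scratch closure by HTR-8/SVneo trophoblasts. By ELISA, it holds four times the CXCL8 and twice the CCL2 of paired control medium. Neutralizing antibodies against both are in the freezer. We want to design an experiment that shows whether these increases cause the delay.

Most people would first add enough antibody to block everything. To see why that can fail, follow the signal that remains free.

Let C be the control concentration and T the treated concentration. Neutralizing a fraction f leaves T(1 − f). Trophoblasts appear to need baseline chemokine yet slow down in excess, so closure can be poor at both f = 0 and f = 1. Comparing only those endpoints would falsely clear the chemokines.

Recovery requires T(1 − f) = C, which gives **f = 1 − C/T**. That means three quarters of the CXCL8 and half the CCL2.

These fractions are untested guides and do not specify antibody doses. Therefore, run scratches at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, singly and combined, in both media, with isotypes matched for total IgG.

Rescue is closure regained divided by closure lost: (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Take the lowest dose approaching one that leaves controls unslowed.

The bell-shaped response assumed here is inferred from limited evidence. Check it by adding graded recombinant chemokines to control medium.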